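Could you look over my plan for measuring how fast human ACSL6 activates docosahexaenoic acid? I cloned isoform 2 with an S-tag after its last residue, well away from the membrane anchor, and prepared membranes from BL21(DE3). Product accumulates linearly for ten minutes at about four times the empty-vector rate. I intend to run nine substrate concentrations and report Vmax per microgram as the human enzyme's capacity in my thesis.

Move the tag before running the series. A short C-terminal tag can cost ACSL6 around 90% of its activity per enzyme relative to an N-terminal tag, probably by hampering closure of the catalytic site. What remains can easily give your linear signal.

1. Build full-length ACSL6 with an N-terminal hexahistidine tag and short linker. Keep the anchor, and stop directly after the final native residue.
2. Grow this construct, an untagged version, your current fusion and the empty vector in separate cultures.
3. Measure expression with a single anti-ACSL6 antibody, including the 70 and 140 kDa bands.
4. Assay near 0.1 mM Triton X-100, with ATP optimized within 1–20 mM and conversion under 20%.
5. Subtract empty-vector rates, divide by ACSL6 amount, and fit each curve. Wherever tagged and untagged parameters differ, put the untagged ones in your thesis.

The evidence is thin and other groups' results are mixed, so let this comparison establish your own penalty instead of applying a correction factor. Published kinetics from C-terminal fusions deserve the same caution.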